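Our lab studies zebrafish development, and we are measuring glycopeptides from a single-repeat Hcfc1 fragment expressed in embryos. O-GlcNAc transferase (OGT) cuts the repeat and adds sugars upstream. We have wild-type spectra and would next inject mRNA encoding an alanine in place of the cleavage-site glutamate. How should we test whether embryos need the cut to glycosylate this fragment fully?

Build the test around a repeat that OGT cannot dock on. Your alanine mutant may hold OGT unproductively, reducing nearby sugars even if cutting is irrelevant. That is only a possibility in fish, so compare binding with UDP-GlcNAc present.

Align your repeat with the human one, preserve the glutamate, and substitute alanine for the threonines matching positions 17, 19, 21 and 22. Separately, remove the entire repeat. Verify that both changes stop cleavage and that the upstream region binds OGT alone. Normal glycosylation in both argues that the cut is dispensable.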